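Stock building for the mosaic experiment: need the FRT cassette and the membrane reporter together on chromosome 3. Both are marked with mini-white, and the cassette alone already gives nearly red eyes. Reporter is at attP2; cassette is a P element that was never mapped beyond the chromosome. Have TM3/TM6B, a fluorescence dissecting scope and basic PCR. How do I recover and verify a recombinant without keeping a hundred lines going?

Let PCR pick the recombinants from single males, and keep only the positives. Cross the two stocks, collect virgin cassette/reporter females, since males don't recombine, and mate them to w; TM3/TM6B males.

Preselect sons carrying the reporter. If it fluoresces on its own, use the scope. If it needs Gal4, use the yellow+ marker at attP2, which requires yellow mutant X chromosomes in the mothers and no other yellow+ source. Favor the darkest eyes among age-matched young males, but don't rely on that.

Mate about 30 males individually to balancer virgins. Once larvae appear, squash each father and run PCRs specific to each insert, with both parental stocks as controls. Avoid white and shared vector sequence. His other third chromosome is a balancer, so a double positive is a recombinant. At 10% recombination, 30 reporter-positive males give you about a 95% chance of at least one.

White-eyed sons give you a free distance estimate, as they're the reciprocal recombinants and twice their frequency is the recombination fraction. If they're very rare, map the cassette by inverse PCR or use a reporter at another site, such as VK00027 on 3R.

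Establish two or three independent lines over TM6B, repeat the PCR, and test each with FLP and a driver. If the FRT is for mitotic clones, map it first, because its arm and position matter.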